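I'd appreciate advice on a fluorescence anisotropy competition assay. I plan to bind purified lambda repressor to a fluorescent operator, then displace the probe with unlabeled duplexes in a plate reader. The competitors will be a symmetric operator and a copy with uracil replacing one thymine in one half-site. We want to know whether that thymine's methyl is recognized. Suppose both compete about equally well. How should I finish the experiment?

Anisotropy falls as a competitor draws repressor off the probe and lets the probe tumble faster. Fitting that fall gives the competitor's Kd, which reflects its net binding energy. Two duplexes can therefore compete equally while forming different complexes.

Similar affinities do conceal different complexes with the repressor of phage 933W. At one operator position, uracil weakens binding only slightly, but the half-site containing it is cut extremely heavily by DNase I when protein is bound. At the same position, 5-methylcytosine gives about fivefold or more tighter binding than cytosine. This is known for linear DNA in vitro at 25 °C and 50 mM salt, and it may not carry over to lambda, so test your position as follows.

1. Add two competitors, carrying C:G and 5-methyl-C:G at that position. Keep their length, flanks and second half-site identical to the others. This is the most important addition.
2. Titrate all four on one plate with the same probe and protein concentrations, and fit each Kd with a competition model.
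3. Divide the cytosine Kd by the methylcytosine Kd. A ratio clearly above one reveals sensitivity to the methyl. It supports recognition, though effects on stacking and shape mean that it falls short of proving contact.
4. For a workable look at the complexes themselves, label the thymine, uracil and methylcytosine duplexes on one end of one strand. Treat each with DNase I in the absence of repressor and with a saturating amount, and separate the products on a denaturing gel.
5. Confirm binding from protection of the unmodified half-site. If duplexes cut alike when free but differently when bound, the complex is altered, and you should not read its Kd as the native methyl's contribution.

Describe equal competition by uracil as little net change in affinity. Claim methyl sensitivity if step 3 shows it, and otherwise report recognition as undecided.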